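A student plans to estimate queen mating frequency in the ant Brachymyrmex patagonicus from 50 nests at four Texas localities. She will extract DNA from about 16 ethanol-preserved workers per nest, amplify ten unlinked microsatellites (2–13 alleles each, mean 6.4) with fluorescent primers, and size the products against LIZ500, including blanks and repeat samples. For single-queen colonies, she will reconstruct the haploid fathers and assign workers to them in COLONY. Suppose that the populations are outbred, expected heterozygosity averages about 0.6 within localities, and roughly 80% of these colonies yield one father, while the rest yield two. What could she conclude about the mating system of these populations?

She could conclude that queens in these single-queen colonies are mostly singly mated, with a minority using sperm from two males. This is predominant monandry with facultative, low-level polyandry. The observed mean is about 1.2 fathers per queen, and effective paternity will be a little lower if the two fathers contribute unequally.

The inference works because male ants are haploid. A father passes the same allele at each locus to all his daughters, so once the queen's genotype is reconstructed, each father appears as a distinct set of paternal alleles. The blanks and repeats help to keep contamination or scoring errors from being read as a second father.

Could two mates be identical at every marker and be counted as one? Two unrelated males match at a locus with a probability of one minus the expected heterozygosity, here about 0.4. Across ten unlinked loci, that gives roughly 0.4 to the tenth power, or one in 10,000. Matches would be common only with much less variable markers or very closely related mates, and even brothers would usually differ at several of these loci. In 50 nests from outbred populations, it is very unlikely that even one father is hidden this way.

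Sixteen workers are also enough to find any father with a substantial share of the offspring. One siring a quarter of the workers would be missed only about 1% of the time, although one siring a tenth would be missed about 19% of the time. As usual, the count refers to males that contribute detectably to the workforce.

If most of the 50 nests have a single queen, she can report double paternity in about 20% of those colonies, with a rough 95% confidence interval of 10–35%, leaving single mating clearly the norm.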